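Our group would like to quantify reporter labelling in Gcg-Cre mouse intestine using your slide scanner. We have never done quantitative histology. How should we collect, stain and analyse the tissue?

I'd use fixed cryosections stained for GLP-1 and measure both efficiency (the percentage of GLP-1 cells carrying the reporter) and specificity (the percentage of all reporter cells containing GLP-1). BAC Gcg-Cre also labels GLP-1-negative mesenchymal cells in villus cores, so counting only epithelium overestimates specificity. Other Gcg drivers may differ. Assuming a fluorescent reporter, start with four to six mice and a Cre-negative control. Use your experimental age, as these cells appear after birth.

- Collect defined lengths of proximal duodenum, jejunum, ileum and colon. Flush with cold PBS, open and Swiss-roll them, always with the same end innermost.
- Fix in 4% paraformaldehyde for about four hours at 4°C, leave in 30% sucrose overnight and freeze in OCT. Cut three 10 µm sections per region, at least 100 µm apart, plus spares.
- Block in 5% donkey serum with 0.1% Triton, apply anti-GLP-1 overnight at 4°C, then add a far-red secondary at 1:500 and DAPI for an hour. Include a no-primary slide. Stain spares for vimentin and α-smooth muscle actin to identify labelled core cells, judging position too, since some L cells express vimentin.
- Scan at 20x with identical, non-saturating exposures.
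- In QuPath, outline the epithelium and lamina propria separately, detect nuclei and classify cells in each channel. Score many villi for labelled cores, as these cluster. Aim for 100 GLP-1 cells per region per mouse, check a subset against blinded manual counts and treat each mouse as one replicate.

Paraffin gives better morphology and easier storage, but needs antigen retrieval and an antibody against the reporter.

Before collecting the cohort, bring us one pilot slide with duodenum and colon, where L cells are plentiful, so we can check filters, focus and staining. Let the mountant set and clean the coverslip first, as smears upset autofocus.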